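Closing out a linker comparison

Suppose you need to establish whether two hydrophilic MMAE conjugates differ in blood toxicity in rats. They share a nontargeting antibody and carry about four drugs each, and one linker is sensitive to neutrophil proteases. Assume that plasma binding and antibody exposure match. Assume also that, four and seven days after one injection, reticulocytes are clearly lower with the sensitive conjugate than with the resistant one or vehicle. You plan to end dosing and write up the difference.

Go ahead with the write-up. Four weekly doses are needed when a matched pair gives similar counts after one, because that similarity can conceal a large difference in marrow toxicity. Here the conjugates have already separated, with binding and antibody exposure matched, so one dose is enough.

1. Record the antibody, drug loading and hydrophobicity of each conjugate, along with the evidence for different cleavage. Readers need to see what was held constant and what was varied.
2. Attach the plasma binding results. Stronger binders tend to deplete more reticulocytes four days after dosing, so the match shows that unequal binding does not explain your gap.
3. Present antibody exposure for both groups. This shows that the more affected rats did not simply have more conjugate in circulation. Include unconjugated MMAE if you measured it, since it describes payload release.
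4. Plot each animal's absolute reticulocyte count at four and seven days beside the vehicle values from the same day. Concurrent controls account for changes due to growth and blood sampling. Show neutrophil counts the same way if you have them.
5. Compare the two conjugates directly at each time, giving the size of the difference and its confidence interval. The question is whether they differ from each other, which separate tests against vehicle do not answer.
6. State the dose, strain, sex and sampling times in the conclusion. The finding concerns toxicity after one injection, and the wording should make that scope clear.
7. Close the animal work under the approved protocol. Three further injections would cost about three weeks, more material and more procedures to establish a difference you can already see.

Report that the sensitive conjugate suppresses reticulocytes more than the resistant one after a single dose, and give no further doses.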